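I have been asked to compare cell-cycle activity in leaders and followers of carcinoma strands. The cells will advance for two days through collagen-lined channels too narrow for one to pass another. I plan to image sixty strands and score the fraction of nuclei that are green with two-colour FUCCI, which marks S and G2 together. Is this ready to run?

One colour covering two stages makes me pause, since a combined score can bury a change in one component. A plant's overall disease rating does that when yellowing improves but leaf curling persists.

In freely rearranging strands, cells can replicate at the rear and move forward in G2. Green then flattens the opposing gradients, and leaders may divide most despite low EdU labelling. Reports conflict, so in open collagen I would check G2/S by rank.

But that drift requires overtaking, and these channels forbid it. A follower cannot finish replication and then take the lead, so a green leader has done its replicating at the front.

I will run the plan as written, score green over total nuclei for leaders and for followers, and report each as the fraction that has progressed beyond G1.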